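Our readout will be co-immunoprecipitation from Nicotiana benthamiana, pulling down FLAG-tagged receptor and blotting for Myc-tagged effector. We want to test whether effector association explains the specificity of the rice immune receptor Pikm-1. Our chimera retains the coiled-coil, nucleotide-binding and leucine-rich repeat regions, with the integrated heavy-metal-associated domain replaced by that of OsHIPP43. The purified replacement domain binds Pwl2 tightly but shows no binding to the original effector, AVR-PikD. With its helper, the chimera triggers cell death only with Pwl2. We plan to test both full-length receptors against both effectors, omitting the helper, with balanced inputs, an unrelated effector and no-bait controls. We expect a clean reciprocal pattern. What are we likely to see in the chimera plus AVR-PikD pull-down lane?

The case for an empty lane rests on two observations, so let's see what each excludes. The purified OsHIPP43 domain doesn't bind AVR-PikD, which argues against a strong site on that domain. The chimera doesn't trigger death with AVR-PikD, so any contact it makes is insufficient for activation. But neither tells us that the full-length protein fails to associate.

What else is on the beads, then? The coiled-coil, nucleotide-binding and leucine-rich repeat regions all come from a receptor that evolved to detect AVR-PikD. An effector bound to the original integrated domain would sit close to those regions, making secondary contacts plausible, and your swap would preserve them. They could be too weak to activate anything yet still show up when both proteins are overexpressed and the receptor is concentrated on beads. Plant proteins could also bridge the pair, which the purified assay couldn't reveal.

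Would leaving out the helper prevent that? It avoids cell death and the accompanying protein loss, but removes none of those surfaces. Balanced inputs deal with expression differences, and the no-bait and unrelated-effector lanes deal with bead binding and general stickiness. All of those could look perfect while AVR-PikD still comes down with the shared backbone. You would then have a band that seemed to contradict your specificity result, with no way to locate its source.

So I wouldn't count on a clean reciprocal pattern. Although backbone association is unmeasured, I lean towards a detectable AVR-PikD band with the chimera, probably weaker than Pwl2, reflecting association without activation. I'd run the experiment with one addition, a FLAG-tagged receptor lacking the integrated domain, tested against both effectors. If AVR-PikD comes down with that too, the association lies outside the swapped domain, and your specificity argument should rest on the direct binding and cell death results.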